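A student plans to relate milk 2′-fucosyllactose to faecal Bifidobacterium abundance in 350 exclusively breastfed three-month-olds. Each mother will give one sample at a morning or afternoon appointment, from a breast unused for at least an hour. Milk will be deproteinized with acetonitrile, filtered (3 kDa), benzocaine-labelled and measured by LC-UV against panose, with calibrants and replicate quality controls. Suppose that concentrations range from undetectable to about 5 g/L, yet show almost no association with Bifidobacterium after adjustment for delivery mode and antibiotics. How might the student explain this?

The most likely explanation is that 2′-fucosyllactose alone does little to determine total Bifidobacterium abundance in these infants.

All of them receive plenty of milk oligosaccharides. Mothers with undetectable 2′-fucosyllactose are probably non-secretors, whose milk still supplies substrates such as lacto-N-tetraose. Bifidobacteria also differ in what they can use. B. longum subsp. infantis and B. bifidum generally consume 2′-fucosyllactose, whereas many other strains cannot, so the mixture of strains could change while the genus total stays similar. Abundance also depends on which strains an infant has acquired.

Could variable collection times have blurred a real association? That would require fluctuations within a mother to rival the differences between mothers. Changes over a day or between feeds are modest beside a range of zero to 5 g/L, which largely reflects FUT2 genotype. They might weaken a correlation slightly, but would not erase a substantial one among 350 pairs.

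The student should report the weak association with its confidence interval, noting that effects on particular species or strains remain possible.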